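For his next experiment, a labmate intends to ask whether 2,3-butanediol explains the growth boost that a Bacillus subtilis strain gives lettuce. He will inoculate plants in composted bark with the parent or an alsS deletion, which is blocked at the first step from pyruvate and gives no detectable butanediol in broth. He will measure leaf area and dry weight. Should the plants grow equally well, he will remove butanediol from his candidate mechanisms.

He should include an in-frame bdhA deletion, made in the same parent, in the lettuce comparison. BdhA converts acetoin to butanediol and remains in the alsS mutant. Other microbes in the bark might supply acetoin, so equal growth would not show that butanediol is unnecessary. This concern comes from DAPG production in one GacA-deficient Pseudomonas strain, and he must check whether it applies to his Bacillus.

He should also culture all three strains with a non-inhibitory acetoin dose, using solvent and acetoin-only controls, and measure butanediol and seedling growth promotion. That will show whether feeding restores the early mutant's production and whether the late deletion really blocks conversion.

If both deletions reduce the benefit in bark, internal synthesis is likely. If only bdhA does, and feeding rescues only alsS, he should suspect outside acetoin, then complement bdhA, compare colonization and measure both compounds in the bark.

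Butanediol should stay on his list unless an effective late block also leaves the growth benefit unchanged.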